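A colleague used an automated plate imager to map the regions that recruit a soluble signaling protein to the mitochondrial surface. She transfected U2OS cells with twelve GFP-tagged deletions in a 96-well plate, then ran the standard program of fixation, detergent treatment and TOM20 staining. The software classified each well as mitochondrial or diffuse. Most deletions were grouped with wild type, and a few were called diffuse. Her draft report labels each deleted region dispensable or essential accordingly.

Neither label is supported yet, because the instrument saw only the protein that survived processing. Detergent can extract the soluble pool after fixation. A deletion with a small bound remnant then appears cleanly mitochondrial, although most of its targeting is gone. Processing can also strip away real localization, which puts the diffuse calls in doubt. Getting both classes on one plate does not validate the assay, and even the ranking may be wrong.

The essential change is to measure the mitochondrial share in living cells.

1. Replate the panel with wild type and free GFP, aiming for comparable, near-endogenous expression.
2. Label mitochondria independently with a spectrally separate live marker.
3. Image in confocal mode at 37°C. Choose settings that record dim cytosol without saturating mitochondria.
4. Build the organelle mask from the marker only, starting at the image mean plus five standard deviations. Outline cells using the mean of the GFP channel. Inspect both masks, adjust as needed, and lock one rule for all wells.
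5. Subtract background and compute, per cell, percent targeted = 100 × summed GFP inside the mitochondrial mask / summed whole-cell GFP. Include roughly 20–30 cells per construct across independent transfections.
6. Compare each deletion with wild type, whose share may be modest, and with free GFP, which reveals the contribution of overlapping cytosol. A low value does not prove that binding is absent.
7. Run the staining program and image again. Findings on these artifacts vary among labs, so check the effect on every construct.
8. Test key deletions for function with the endogenous protein inactivated. A crude membrane pellet is no substitute, since poorly targeted protein can still sediment.

For now, the report should describe each construct as detectable at mitochondria or dispersed after fixation, and leave the requirement for each region unresolved.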